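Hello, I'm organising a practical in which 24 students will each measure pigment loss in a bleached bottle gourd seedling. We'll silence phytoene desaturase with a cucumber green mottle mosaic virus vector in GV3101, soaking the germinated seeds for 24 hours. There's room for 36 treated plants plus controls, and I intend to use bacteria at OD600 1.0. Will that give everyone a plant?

Probably not. At 1.0, a density normally used for injection, expect only a quarter or so to bleach, which is about nine plants. Thinning the suspension to 0.4 raises that to around nine in ten, or just over thirty. For each dish, mix 16 ml of your suspension with 24 ml of infiltration buffer and check the OD. Soak in darkness at 20–23°C with the radicles partly exposed, then blot and sow. A different species, vector or soak length would need its own density comparison, but for your class, use 0.4.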